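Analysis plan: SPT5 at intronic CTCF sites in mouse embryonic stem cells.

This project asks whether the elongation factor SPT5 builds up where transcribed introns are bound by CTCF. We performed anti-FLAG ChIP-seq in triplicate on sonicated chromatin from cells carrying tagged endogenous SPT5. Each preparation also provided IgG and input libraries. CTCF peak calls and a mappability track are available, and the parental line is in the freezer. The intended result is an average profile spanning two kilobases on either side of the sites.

ChIP reads reflect both how much DNA a locus releases into the chromatin preparation and how efficiently the antibody captures it. CTCF sites can yield two to three times as much starting DNA as their surroundings, probably because they are accessible. The resulting bump survives deduplication and mappability correction, while unbound sites and sparse IgG libraries can look flat. Our endpoint will therefore be ChIP reads per input read.

1. We will verify that input matches ChIP in cells, protocol and approximate depth. All libraries will be processed identically, deduplicated before pooling, and counted once per read at its midpoint.
2. Each CTCF site will be paired with an unbound position in the same transcript, equally distant from the corresponding splice site.
3. We will sum and plot binned ChIP and input counts at test sites (Ct, It) and controls (Cc, Ic), widening bins if input is thin.
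4. We will plot Ct/It and Cc/Ic and compute R = (Ct/It)/(Cc/Ic), which cancels library sizes.
5. Fisher's exact test will be applied to [[Ct, It], [Cc, Ic]] per bin, and likewise to a central window against two flanks of equal combined width.
6. Test and control labels will be shuffled, keeping each site's ChIP and input together, until the fraction of bins with P < 0.01 settles. If it clearly exceeds 1%, we will tighten the threshold.
7. We will confirm that the expected SPT5 enrichment near transcription start sites survives normalization, although this cannot prove antibody specificity.

An R near one will mean no detectable enrichment beyond input, without excluding effects at a few loci. A higher R will prompt inspection for an input dip, followed by the same anti-FLAG ChIP in untagged parental cells. We will claim occupancy only if the enrichment disappears there, since active promoters and highly transcribed genes can exceed input without the target.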